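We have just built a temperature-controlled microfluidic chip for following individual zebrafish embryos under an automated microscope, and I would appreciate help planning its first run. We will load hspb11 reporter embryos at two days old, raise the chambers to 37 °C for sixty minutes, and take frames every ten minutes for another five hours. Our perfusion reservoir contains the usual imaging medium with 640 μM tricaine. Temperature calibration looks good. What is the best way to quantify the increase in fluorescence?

The usual way to get a sharp time-lapse is to perfuse anesthetic from start to finish, but here that is likely to remove the increase you hope to film. The reporter apparently senses the muscle hyperactivity brought on by mild heat. With tricaine flowing during those sixty minutes, even a perfectly calibrated chip can yield heated traces that match the controls.

Build the first run around moving embryos and a single still endpoint.

1. Fit a second reservoir containing plain medium, and flush residual tricaine from the lines that will use it. Load without anesthetic, using chambers roomy enough for tail movements.
2. Assign 20–30 embryos to each combination of pulse or no pulse and plain or tricaine medium. Keep the fluid paths separate, and spread the groups across runs if necessary.
3. Deliver the hour at 37 °C. Use brightfield video to establish that warming increases movement in the plain channels.
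4. Return all channels to plain medium at rearing temperature for 4–5 hours.
5. Now perfuse tricaine everywhere and acquire trunk images with matched orientation and exposure.
6. For each medium, compute the mean fluorescence of pulsed embryos divided by that of unpulsed embryos. Plain medium should give more than one, which is your induction estimate. Tricaine should give approximately one.

For a time course, immobilize separate batches at successive times after the pulse, or take short exposures of moving embryos and keep the well-oriented frames. To check whether the chip injures muscle, examine birefringence, because reporter brightness does not establish damage.

This advice rests on limited evidence from one reporter line, one anesthetic and one heating schedule. Repeat the four conditions if you try hotter pulses, later endpoints or an hsp70 promoter. Before attributing the difference specifically to contraction, confirm it with a different method of paralysis.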